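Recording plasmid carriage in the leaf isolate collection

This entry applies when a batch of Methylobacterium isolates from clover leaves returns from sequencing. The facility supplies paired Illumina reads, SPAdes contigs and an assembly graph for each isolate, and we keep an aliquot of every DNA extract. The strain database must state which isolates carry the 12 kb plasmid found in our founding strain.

Most people start by searching the contigs, then look through the graph if nothing turns up. That finds many carriers but cannot identify noncarriers. Both files descend from one simplification process, which can delete a plasmid completely despite sufficient reads to assemble it. Every negative must therefore go back to the reads, however good its depth.

1. Enter "not detected in the assembly" provisionally. This is all the search supports, and any prevalence based on it is a minimum.

2. Align trimmed reads to the plasmid and the isolate's assembly in a single run. This is the essential step, because reads are untouched by assembly losses. Including the assembly reveals which matches could belong elsewhere.

3. Record the proportion of plasmid bases covered, and divide median plasmid depth by median chromosomal depth. The first shows how much of the molecule is represented, and the second allows for differences in sequencing effort.

4. Process confirmed carriers and negative controls likewise. The procedure has no validated cutoffs, so these supply ours.

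5. Enter "present" for nearly complete coverage at carrier-like depth. Do not accept coverage restricted to mobile elements, which occur on many molecules. Flag very low depth, which may come from contamination or a small carrying subpopulation.

6. Reassemble with plasmidSPAdes and repeat the search, especially after positive mapping or when no close reference exists. It can restore what the standard run discarded, as may other assemblers or k-mer settings. It misses plasmids at chromosomal depth, so failure settles nothing.

7. Test unresolved isolates by PCR on the retained aliquot. A fresh culture might differ from the material sequenced.

8. Enter "not detected in the reads" when sequencing is adequately deep and plasmid-specific coverage is lacking. We use this wording because plasmids can also be lost in culture, extraction or library preparation.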